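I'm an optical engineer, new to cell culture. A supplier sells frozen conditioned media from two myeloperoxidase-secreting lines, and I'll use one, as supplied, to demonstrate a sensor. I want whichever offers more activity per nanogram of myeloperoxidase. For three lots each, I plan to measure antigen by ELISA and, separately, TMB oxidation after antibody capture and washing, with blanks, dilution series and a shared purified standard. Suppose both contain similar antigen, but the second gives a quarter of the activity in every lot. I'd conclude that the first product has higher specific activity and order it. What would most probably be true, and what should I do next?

Can equal antigen really give fourfold different activity? Yes. An ELISA counts protein that its antibodies recognize, while TMB oxidation needs a properly installed heme group. Cell lines can differ in how well they supply that heme and finish the enzyme. One can plausibly secrete much more inactive protein.

Could the measurement have created the gap? I start with the frozen vial. A single bad thaw would not repeat across three lots. Consistent freezing damage would be part of the product you are buying, so it counts fairly.

What happens at capture? The antibody might prefer one form of myeloperoxidase, since cells can release both precursor and mature enzyme. That is possible, but nothing here points to a fourfold preference. Saturation of the plate or interference with binding should show in your dilution series. The shared standard covers differences between plates.

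What leaves in the wash? Other peroxidases, free heme and most interfering ingredients do. That makes the remaining signal a good measure of myeloperoxidase itself. Could an inhibitor stay bound and depress the second product? Perhaps, but it would also be there when you use that medium as supplied. It would change the explanation without changing your purchase.

Could the discarded liquid reverse the ranking on your sensor? Culture medium can consume peroxide and lower the absolute signal. A reversal, though, would require the first medium to suppress the signal over four times as strongly as the second. I see no reason in your description to expect that.

Most probably, the first product really does offer more activity per nanogram of myeloperoxidase. I am reasonably confident of that ranking, although these data would not establish its cause. Run the comparison as planned and, if you get that result, order the first product.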